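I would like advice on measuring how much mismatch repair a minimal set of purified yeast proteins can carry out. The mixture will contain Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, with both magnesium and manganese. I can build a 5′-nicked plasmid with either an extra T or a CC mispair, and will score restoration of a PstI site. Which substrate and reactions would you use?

Build the CC plasmid. PstI can nick an extra-T site that was never repaired, and a nearby nick in the opposite strand, probably made by Mlh1-Pms1, turns that into a break. CC is less susceptible.

Set up three reactions. The first is complete. The second lacks polymerase and nothing else, so it retains the nicking machinery and reveals cleavage without repair. The third substitutes Msh2-Msh6(F337A) for wild type to test mispair dependence.

You need that mutant because polymerase δ can restore the site by strand displacement alone. Yeast Msh2-Msh6 holds displacement down, so leaving it out can inflate the background, and that value should not be subtracted. F337A still holds it down despite defective mispair binding.

Cut 100 ng from each reaction with your linearizing enzyme and 2 units of PstI for an hour at 37 °C, then compute 100 × fragments / (fragments + full-length linear DNA). Present all three raw percentages, and claim mispair-dependent repair only where the complete reaction stands above both controls.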